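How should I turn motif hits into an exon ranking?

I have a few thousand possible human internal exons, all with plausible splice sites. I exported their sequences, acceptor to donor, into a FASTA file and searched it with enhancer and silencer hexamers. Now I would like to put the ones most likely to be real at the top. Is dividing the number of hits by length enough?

Your FASTA file stops at the splice sites, so it omits the introns that tell you whether a density is unusual. Genuine exons are typically richer in enhancers and poorer in silencers than the sequence next door. Pseudo-exons mostly match it. Hits per length will reward unremarkable candidates in favorable regions and bury distinctive ones elsewhere.

Go back to the coordinates and export three sense-strand pieces per candidate: the exon minus 3 bases at each end, intronic positions −120 to −21 upstream, and intronic positions +7 to +106 downstream. The gaps keep splice signals out of the counts. Flag any exon below 46 bases or intron below 126, where performance is untested.

Search each piece on its own. Instead of counting hits, count the bases touched by at least one hit. Divide by length to get De for the exon and Di for the combined 200 flanking bases. Then, once for enhancers and once for silencers, take

(De − Di) / max(De, Di)

and call it zero if both are zero. For illustration, silencer coverage of 0.10 scores 0 against flanks at 0.10, but −0.5 against flanks at 0.20. Your current approach cannot distinguish those cases.

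You want enhancers positive and silencers negative. Try +0.14 and −0.22 as initial cutoffs, then cross-validate using known exons and repeat-free pseudo-exons with good splice sites. Expect to gain roughly ten points of accuracy for silencers and a few for enhancers, with ROC areas around 0.75.

To get one ranking, you could feed both scores and splice-site strength into a logistic regression. That combination is unproven, so compare it with your present scores on held-out data.

Watch for antisense Alu overlaps, which are silencer-poor even when unspliced and need Alu pseudo-exons as their controls. Also, don't apply this to terminal exons or shifting boundaries, and remember that young or seldom-used exons can score weakly.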